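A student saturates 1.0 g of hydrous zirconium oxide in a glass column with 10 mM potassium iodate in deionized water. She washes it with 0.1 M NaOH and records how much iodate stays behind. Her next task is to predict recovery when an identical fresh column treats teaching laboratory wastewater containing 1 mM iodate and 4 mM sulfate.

1. Can she reuse her residue, as a fraction or per gram?

Neither transfers, because the residue depends on loading conditions. Subtracting a fixed amount from the smaller wastewater uptake could wrongly predict almost no recovery.

2. What should she expect, and why?

Release should be nearly complete with this weaker, sulfate-bearing feed. Sulfate plausibly blocks irreversible binding, though that remains unproven.

3. How can she check?

She should saturate fresh oxide with the wastewater, rinse, strip exhaustively with 0.1 M NaOH, and divide iodate released by iodate bound. She should repeat, since first cycles can run low.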